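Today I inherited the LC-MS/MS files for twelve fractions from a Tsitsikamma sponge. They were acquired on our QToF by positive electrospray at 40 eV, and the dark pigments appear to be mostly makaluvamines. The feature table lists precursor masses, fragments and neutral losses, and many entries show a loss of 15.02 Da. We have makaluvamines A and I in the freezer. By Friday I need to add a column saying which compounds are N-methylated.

Pyrroloiminoquinones can shed •CH₃ and CH₄ at this energy without having any methyl group, apparently because the core rearranges. Makaluvamine I does it. Those 15.02 entries therefore cannot fill my column, and a narrower mass window would select exactly the same lost atoms.

I need evidence that the core carries an extra carbon. After measuring our mass bias on the standards, I will look for HCN and CH₃NO losses, which suggest unbranched makaluvamines. Within that class, I want an additional 14.0157 Da in both the precursor and the core fragments, with the protonated core moving from m/z 188.0818 to 202.0975. I must allow 77.9105 Da per retained bromine and consider O-methyl, S-methyl or leftover side-chain carbon.

Where formula and fragments agree, or a reference spectrum matches, I will enter "putative N-methyl" or "putatively unmethylated" as appropriate. Everything else stays unassigned.

This procedure has not been validated, so I will first check that it separates our A from our I. Locating a methyl will take NMR or a standard matching in retention time and spectrum.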